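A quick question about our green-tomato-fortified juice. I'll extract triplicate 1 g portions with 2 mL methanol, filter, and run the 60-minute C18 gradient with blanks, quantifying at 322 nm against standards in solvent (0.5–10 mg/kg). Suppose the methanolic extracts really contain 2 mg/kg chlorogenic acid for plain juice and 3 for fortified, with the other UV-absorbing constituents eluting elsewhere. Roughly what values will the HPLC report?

I'll follow the chlorogenic acid from the juice onward. Some could oxidise when the tomato is crushed, or stay behind with the pulp and precipitated protein. That would affect recovery from the juice, but your 2 and 3 mg/kg are already in the extracts, so those losses cannot change this prediction. From there, the compound could adsorb to the filter, isomerise or form a methyl ester. In roughly two-thirds methanol it is very soluble and passes an ordinary PTFE filter well, and those reactions are slow in a cool, mildly acidic extract. I'd roughly estimate losses of a few percent at most.

Next comes injection. A large methanol-rich plug entering an aqueous gradient can broaden or split a fairly early peak. At ordinary injection volumes, though, this mostly affects shape, and the same amount still reaches the detector, so the area is preserved.

At the detector, I wonder whether the juice matrix makes solvent standards misleading. That would be a serious question with electrospray mass spectrometry, where compounds compete for ionisation. Absorbance at 322 nm depends on the molecule and its surroundings in the flow cell, and by then the sugars, salts and small acids have largely washed through. Sample and standard are measured in essentially the same mobile phase. A co-eluting absorber could add area, but you have specified that these elute elsewhere, so I see nothing that could shift the response by the tens of percent needed to matter. Both levels also sit comfortably within the calibration range.

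I expect the HPLC to report about 2 mg/kg for the plain extract and 3 mg/kg for the fortified one, a ratio near 1.5, and solvent calibration is adequate. To express these per kilogram of juice, I'd then apply the extraction dilution, roughly 2.6-fold by mass.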